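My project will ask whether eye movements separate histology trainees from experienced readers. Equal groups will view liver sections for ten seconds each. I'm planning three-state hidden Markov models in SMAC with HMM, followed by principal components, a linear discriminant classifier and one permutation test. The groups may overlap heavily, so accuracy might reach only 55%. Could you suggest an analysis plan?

Build the plan around repeated fitting. When this toolbox fits three states to two-second gaze on film stills, with scaling by condition and one component, the random seed shifts accuracy a few points and decides whether weak classification is significant. Longer views of tissue may or may not behave that way. If they do, much of your five-point margin could depend on the seed, and a permutation test would miss it because it refits no gaze model.

List 10 seeds now, and fit all models afresh with each. Within every cross-validation fold, calculate scaling, components and classifier from the training readers only, never scaling the groups apart. Evaluate each seed with the actual labels and the same 2,000 reassignments of whole readers to groups. If those average well over 50%, examine preprocessing, use fewer features and start again.

Give accuracy, shuffled accuracy and p for every seed. Accept the verdict if it is unanimous and the spread is small beside your margin. Otherwise inspect sections scoring far below chance, and report any significance that flips as fragile.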